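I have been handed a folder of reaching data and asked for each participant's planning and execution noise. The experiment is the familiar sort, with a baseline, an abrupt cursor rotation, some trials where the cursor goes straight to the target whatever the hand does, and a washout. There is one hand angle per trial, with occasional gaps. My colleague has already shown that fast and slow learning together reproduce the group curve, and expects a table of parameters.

That good group curve tells me little, because different noise models give almost the same mean. My main decision is whether planning noise stays constant. The fast state seems to get noisier as it grows. If I ignore that, I could understate its planning variance severalfold and overstate execution variance by something like half.

I'll therefore give the slow and fast states, x = [x_s, x_f]ᵀ, planning noise w with covariance Q = diag(s², s² + κ²x_f²). Hand angle is y = cᵀx + v, where c = [1, 1]ᵀ and execution noise v has variance σ². The update is x_next = Fx + bu + gv + w, with error sensitivities b and required compensation u.

Given diagonal retention A, ordinary feedback means F = A − bcᵀ and g = (q−1)b. Clamped trials mean F = A, g = qb and u = 0. I'll estimate q, the share of execution noise the learner anticipates, within [0, 1].

For each participant, I'll maximize the likelihood of y ~ N(cᵀm, S), propagating the predicted mean m and covariance P:

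```
S = cᵀPc + σ²
K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

Inside Q, m_f² + P_ff stands in for x_f². Gaps get K = 0.

Scaling isn't firmly established, so I also need AIC for two fits without κ, one with fixed execution variance and one with σ² + λ²(previous error)².

Those scores may be close, and residual timing should tell me more. I'll take data minus the noise-free trajectory, since filter innovations strip out the correlation I need. Then I'll average 21-trial moving variance and lag-one autocovariance across participants, treating each model's simulations likewise. Either varying source raises early variance, but lingering planning noise lifts autocovariance while corrected execution slips depress it. Error-dependent execution noise should also spike at washout.

If scaling holds up, my table gets σ², s², κ, q and trial-averaged fast planning variance, with no steady-state percentage. I'll note that re-aiming may contribute, then simulate and refit the competing models to gauge precision and bias.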